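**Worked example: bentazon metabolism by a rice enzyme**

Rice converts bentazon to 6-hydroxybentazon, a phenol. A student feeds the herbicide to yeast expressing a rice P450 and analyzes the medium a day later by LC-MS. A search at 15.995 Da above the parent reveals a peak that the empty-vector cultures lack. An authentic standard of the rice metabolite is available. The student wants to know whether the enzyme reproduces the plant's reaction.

Begin by asking what kind of hydroxyl group is formed. When an aryl methyl group becomes a primary alcohol, a day in live yeast can carry it through to the carboxylic acid, leaving no alcohol to find. Here the hydroxyl sits directly on the aromatic ring, and a phenol cannot take that route. The ordinary search at +15.995 Da is therefore correct. Run the standard under the same conditions and compare retention time and fragmentation. If both match, conclude that the enzyme makes 6-hydroxybentazon.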